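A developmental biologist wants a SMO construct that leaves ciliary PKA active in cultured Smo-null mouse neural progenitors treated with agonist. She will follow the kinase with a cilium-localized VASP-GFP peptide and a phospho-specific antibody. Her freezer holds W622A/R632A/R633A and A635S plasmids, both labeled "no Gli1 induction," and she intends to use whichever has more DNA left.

Loss of Hedgehog transcription does not imply loss of ciliary reporter suppression.

1. Are the plasmids interchangeable? No. W622A/R632A/R633A can still push phospho-VASP down, despite what its label suggests.

2. Which suits her purpose? A635S is the better choice. Its added serine is intended to make the pseudosubstrate a PKA target, and it weakens suppression, although some may remain.

3. How should she confirm the choice? She should measure phospho-VASP and Gli1 independently for both constructs against null and wild-type progenitors, because fibroblast findings vary between labs and may not transfer.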